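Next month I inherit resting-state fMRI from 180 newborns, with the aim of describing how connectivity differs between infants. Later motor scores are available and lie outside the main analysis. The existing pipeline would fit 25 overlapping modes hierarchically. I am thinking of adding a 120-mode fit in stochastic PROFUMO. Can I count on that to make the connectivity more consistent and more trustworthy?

No, I can't. The trouble with using only coarse modes is that they merge distinct signals, and in cohorts of about 1,000 or more adults they can give far less consistent connectivity than 100–150 modes. For a small newborn sample, that is a risk I need to test. Even in adults, the gain might come from shrinkage toward the group prior instead of from removing spurious edges, so consistency doesn't establish trustworthiness.

The stochastic version is the right one to try, because the classic one can wipe out all but about 40 modes. Still, 180 infants may be too few to sustain the extras. I'll run both sizes and count the modes that are neither empty nor artefactual, for the group and for each baby. My working cutoffs for infant-to-group map similarity will be below about 0.1 for noise and above 0.99 for reversion to the prior.

If few extras survive, I'll keep 25. If plenty do, I'll use whichever fit better predicts motor scores in held-out infants.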